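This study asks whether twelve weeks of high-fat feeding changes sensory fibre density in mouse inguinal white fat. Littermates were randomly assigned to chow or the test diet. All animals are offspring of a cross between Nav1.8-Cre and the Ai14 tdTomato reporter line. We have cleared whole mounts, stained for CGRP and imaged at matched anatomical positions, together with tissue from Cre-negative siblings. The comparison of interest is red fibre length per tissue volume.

**Source of the label.** Sparse, biased labelling is a concern in this depot when systemic AAV9 carries an hSyn1-driven reporter. That vector can miss tyrosine hydroxylase-positive and CGRP-positive axons despite their endogenous synapsin, even after antibody amplification, making EF1α preferable. Support for this is modest and inconsistent across laboratories, so viral users should verify it by counterstaining. Our reporter is inherited and involves neither a capsid nor the hSyn1 fragment. We will therefore analyse the existing images in the standard way.

**Measurement.** An analyst blinded to diet will set the detection threshold using Cre-negative tissue, trace tdTomato-positive fibres and divide their length by the imaged volume. Overlap with CGRP will serve as routine confirmation that the label marks the expected fibres.

**Comparison.** Fields will be averaged within each mouse, and the diet effect will be reported with a 95% confidence interval, accounting for litter. Depot mass and adipocyte size will accompany the result, because tissue expansion can lower density without any loss of axons. Conclusions will refer to Nav1.8-lineage fibres.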